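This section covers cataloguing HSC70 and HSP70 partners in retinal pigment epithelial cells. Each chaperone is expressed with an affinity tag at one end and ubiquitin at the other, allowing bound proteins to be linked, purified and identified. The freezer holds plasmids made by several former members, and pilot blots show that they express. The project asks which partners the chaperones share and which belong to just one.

1. Sequence every plasmid and rebuild any whose ubiquitin is not K48R. Expression alone is insufficient evidence: wild-type ubiquitin can cost HSC70 practically its whole list while leaving HSP70 unaffected, creating false specificity. Degradation through lysine 48 chains is the probable cause.
2. Prepare matched controls without the terminal glycine pair (ΔGG), which measure background, and ubiquitin alone, which reveals bait-independent capture.
3. Require a blot ladder from active bait and none from ΔGG, to establish conjugation.
4. Purify about twelve samples of each under denaturing conditions, because smaller sets miss many partners.
5. Normalize to recovered bait to correct for yield. Impute from the lowest 5% of intensities, then calculate mean active divided by mean ΔGG.
6. Permute labels 1,000 times and control false discoveries at 5%, to limit chance hits.
7. Exclude ubiquitin-only hits and prioritize recurring partners, because individual lists vary. Expect HOP, HIP and HSP90.
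8. Check key differences by proximity biotinylation, since the K48R advice rests on one cell line.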